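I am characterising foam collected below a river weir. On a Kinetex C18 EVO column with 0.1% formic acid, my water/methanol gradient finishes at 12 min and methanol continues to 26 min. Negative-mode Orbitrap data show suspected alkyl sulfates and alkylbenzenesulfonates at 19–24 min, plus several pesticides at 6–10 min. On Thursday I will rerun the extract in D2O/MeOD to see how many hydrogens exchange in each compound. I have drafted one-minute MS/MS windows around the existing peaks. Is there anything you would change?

Your two sets of data will come from two separate chromatographic separations, so changing the eluent can alter retention as well as mass. A steep gradient probably hides small solvent differences that an isocratic hold exposes, although the mechanism is not established. In practice, surfactants like yours, with a polar head on a long apolar tail, can advance by up to about 10 min and gather as sharp peaks around the end of the ramp. Your drafted windows could miss the whole series.

1. Mark the pesticides as gradient compounds and the suspected surfactants as hold compounds.
2. Open acquisition and matching at 10 min for everything in the hold, and keep them open to 26 min in case some peaks do not shift. Inspect 12–15 min first.
3. Leave the pesticides near their present times, starting at ±0.4 min.
4. Build an inclusion list, as signals tend to drop by around half. For n hydrogens on O, N or S in the neutral molecule, [M−D]⁻ gains (n−1) × 1.00628. Your sulfates and sulfonates have n = 1 as acids, so their m/z should not change. If you add positive mode, [M+D]⁺ gains (n+1) × 1.00628.
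5. Set isolation to about 1 m/z. Do not mistake carbon-13 for one deuterium, which is 0.0029 Da heavier.
6. Before the foam extract, run pesticide and late surfactant standards in each eluent. Graph the paired times and trim the two sets of windows independently. This check matters because the effect has been documented in only one laboratory and may differ with your matrix.
7. Confirm identities using accurate masses, matching fragments and orderly movement across each homologous series. Deuterium in a fragment can come from the collision cell and does not by itself refute a match.

Should nothing appear at 19–24 min, extract those masses from the earlier full scans before considering a longer hold.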